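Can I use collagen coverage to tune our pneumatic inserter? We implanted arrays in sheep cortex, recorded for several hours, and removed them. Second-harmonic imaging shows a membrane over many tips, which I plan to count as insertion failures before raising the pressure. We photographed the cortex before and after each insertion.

Hold off, because pia can slip over successfully inserted tips as you withdraw the array. First identify the membrane. Trace its vessels from the tip side, flip the drawing, and register it to the array's footprint on your earlier photograph. Corresponding branches indicate native pia. This is not well validated, so check that rotated drawings agree less well. Then examine the channels beneath the matched patch. Large spikes support penetration followed by displacement, so do not count those as failures. Silent channels remain undecided and cannot alone justify more pressure.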